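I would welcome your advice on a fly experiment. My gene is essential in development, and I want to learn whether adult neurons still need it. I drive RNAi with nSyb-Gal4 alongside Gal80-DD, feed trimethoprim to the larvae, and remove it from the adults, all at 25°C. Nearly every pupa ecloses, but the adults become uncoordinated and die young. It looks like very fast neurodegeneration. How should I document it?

Calling this fast degeneration may put the injury in the wrong life stage. Even with trimethoprim, Gal80-DD lets much of the nSyb-Gal4 activity through at 25°C, and a fly can leave its pupal case with neurons that are already failing.

The decisive change is to add cold rearing. Put your cross and a control-RNAi cross on 1 mM trimethoprim at 18°C from egg laying onward. About three weeks later, collect fresh adults onto normal food at 25°C.

Run the first climbing assay on day 1, with five or more groups of 10–15 males for each genotype, and repeat it every week. A normal start followed by decline supports an adult requirement, whereas a poor start suggests continuing leak.

Also choose a cellular defect that your RNAi causes. Look for it in larvae grown at each temperature with and without drug, then in new and aged adults. It can expose knockdown that a reporter misses. The approach rests on one driver and one hairpin, and mild defects can remain, so avoid claiming that development was untouched.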